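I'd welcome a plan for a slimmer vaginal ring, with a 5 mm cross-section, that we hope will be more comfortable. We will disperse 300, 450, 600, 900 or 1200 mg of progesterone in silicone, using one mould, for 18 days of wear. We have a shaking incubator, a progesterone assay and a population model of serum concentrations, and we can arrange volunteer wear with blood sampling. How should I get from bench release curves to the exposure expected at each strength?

Start by finding out whether extra drug leaves the ring during wear. In silicone matrix rings of one established size, worn for about 18 days, 1500 mg of progesterone releases scarcely more than 375 mg, although release into isopropanol/water roughly triples. That isn't established for your slimmer design, but if it carries over, bench scaling will overstate your stronger rings.

1. Have a few 450 and 1200 mg rings worn for 18 days. Extract the remaining drug, confirm that plenty is left, and subtract it from the loading to get release.
2. Shake unused rings of every strength in 250 mL of 60/40 isopropanol/water at 37 °C and 120 rpm for 15 days. Sample at 1, 2, 4, 6, 7 and 8 hours, then at least daily, replacing the medium.
3. Compare the high-to-low release ratios from wear and bench. If they agree, scale worn amounts by the bench results within that range. If only the bench separates the strengths, calibrate each against its own worn rings. For an in-between ratio, do that and add another loading.

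Where calibration is needed, first try this procedure, which works for the established size.

4. Fit cumulative bench release to P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)). Here P0 is the burst, A is the fast pool, and B is the loading minus both.
5. Divide the rates α and β by (1 + γ), choosing γ for each strength so that day-18 release equals its worn mean.
6. With four or more strengths calibrated, fit γ as a quadratic in loading, for interpolation only.
7. Drive your serum model with the slowed curves. Leave out 600 mg, refit and predict it, aiming to come within 10% of observed average total exposure and peak concentration.

Book the two-strength wear comparison first, and let it decide how much modelling you do.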